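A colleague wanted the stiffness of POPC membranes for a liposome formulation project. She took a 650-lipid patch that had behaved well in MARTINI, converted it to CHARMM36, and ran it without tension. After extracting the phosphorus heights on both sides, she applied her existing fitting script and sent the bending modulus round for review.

These height fluctuations arise from thermal waves, which the leaflets share only below a force-field-dependent wavevector, qd. For DPPC, it is roughly 25% lower in CHARMM36 than in MARTINI, so her inherited patch may be undersized. POPC needs its own check. She should fit the interleaflet cross-spectrum C, for box side L, to L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], freeing qd and both the bending and tilt moduli. Fewer than four distinct wavevector magnitudes below 0.9qd means rebuilding larger. Around 1,800 lipids, with much longer sampling, is a provisional starting point.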